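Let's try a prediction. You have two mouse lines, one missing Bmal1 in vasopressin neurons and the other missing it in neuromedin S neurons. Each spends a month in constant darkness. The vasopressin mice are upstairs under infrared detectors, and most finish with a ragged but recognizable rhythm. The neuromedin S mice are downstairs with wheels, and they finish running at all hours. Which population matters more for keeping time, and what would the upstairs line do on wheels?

You can't rank them yet, because the cell type and the assay changed together. And if you guessed that wheels would tidy up the vasopressin mice, expect the opposite. They typically begin with split, long-period running, and after ten to twenty days most lose the rhythm. Meanwhile, in home-cage activity and temperature, the two lines look much alike. Your apparent difference between neurons could come entirely from the recording method.

So give both lines the same assay and the same four weeks of darkness. Run a chi-square periodogram on week one and another on week four, mouse by mouse, and count how many pass each. Why not pool the month? Because good early cycles can carry a mouse that has since lost its rhythm. Confirm that controls pass on a single week and that mutants are still running.

Strong rhythms are more forgiving: their period changes agree well across assays. For weak ones, labs report mixed outcomes, and we don't know that wheels cause the loss. Check it yourselves, with motion sensors on every cage and a parallel group without wheels.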